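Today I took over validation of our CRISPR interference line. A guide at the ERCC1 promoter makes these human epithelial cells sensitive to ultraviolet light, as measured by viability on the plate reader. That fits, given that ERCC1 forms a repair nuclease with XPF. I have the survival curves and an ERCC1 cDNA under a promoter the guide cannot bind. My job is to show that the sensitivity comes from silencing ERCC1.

I should include wells that get ERCC1 and XPF together. These proteins stabilize each other, so although the guide spares XPF, there may be too little available to support added ERCC1. A flat result with ERCC1 alone wouldn't prove that the guide acts elsewhere.

I'll give silenced cells empty vector, ERCC1, XPF, or both, and compare each rescue curve with the empty-vector and non-targeting curves. If only the combination restores survival, that supports specificity. ERCC1 might well suffice in these cells, and the same plate will tell me.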